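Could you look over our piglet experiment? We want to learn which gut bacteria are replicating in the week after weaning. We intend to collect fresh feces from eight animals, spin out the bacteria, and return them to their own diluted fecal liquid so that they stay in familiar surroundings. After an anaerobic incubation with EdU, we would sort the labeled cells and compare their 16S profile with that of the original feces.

Check the medium before committing your samples. Bacteria from healthy C57BL/6 mouse feces show essentially no EdU labeling in their own diluted supernatant, leaving nothing to sort. Mixing it 1:1 with reduced BHI broth brings labeling close to that in pure broth. Piglet material may behave differently, so begin with a pilot.

1. Working anaerobically, dilute washed cells 1:10 into a 1:1 mix of supernatant and reduced BHI containing hemin. Set up other ratios and pure broth alongside it.
2. Give each medium 20 µM EdU for three hours at 37°C, with a matching no-EdU tube.
3. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green.
4. Subtract the clicked no-EdU background from the positives and divide by all DNA-stained cells.

When you sort, also sequence the whole incubated community, original feces and sheath fluid. Measure enrichment against the incubated community, because composition can shift during incubation. A taxon missing from the positives may be replicating without labeling.

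Adopt the 1:1 mix if it labels about as well as broth.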